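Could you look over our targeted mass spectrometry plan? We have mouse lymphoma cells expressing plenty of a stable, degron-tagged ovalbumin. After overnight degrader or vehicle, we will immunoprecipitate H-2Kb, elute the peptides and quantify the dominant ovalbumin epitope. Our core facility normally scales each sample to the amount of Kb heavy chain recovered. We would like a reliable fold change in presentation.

Scale to cell number and a fixed spike of isotope-labelled peptide–Kb complex added before capture, and treat Kb recovery as a result. Class I needs peptide to leave the endoplasmic reticulum and stay stable, and suitable peptides appear to be scarce. Rapidly destroying your accumulated ovalbumin could therefore create extra Kb complexes. Scaling to heavy chain would divide your true fold change by the fold rise in Kb.

Harvest equal cell numbers between 30 minutes and a day, including two hours, since overnight may miss the peak. Treat parental and untagged-antigen cells alongside. At each harvest, measure remaining ovalbumin and stain an aliquot for surface Kb and Db, because lysates include internal complexes.

Subtract any parental background and report treated/vehicle epitope per cell, with allotype totals separately. If only Kb rises, and only with degradable antigen, that supports increased peptide supply. A parental rise means the drug acts independently of antigen.

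Higher totals have been seen in just one macrophage line, so let those aliquots show whether your lymphoma behaves similarly.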